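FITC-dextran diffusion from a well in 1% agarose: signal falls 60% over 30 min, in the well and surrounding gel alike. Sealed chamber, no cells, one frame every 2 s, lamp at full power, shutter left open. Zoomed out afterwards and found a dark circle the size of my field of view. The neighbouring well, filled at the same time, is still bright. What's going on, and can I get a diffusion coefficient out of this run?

This is photobleaching. The dark circle matches the illuminated area, and the neighbouring well stayed bright because it was outside the beam. Fluorescein fades quickly under continuous full-power light.

I wouldn't report a diffusion coefficient from this run. Normalising each frame only works if everything bleaches equally, whereas here unbleached dextran can enter from outside the field. You could get a rough estimate by fitting diffusion plus first-order bleaching within the circle, or by using the first few minutes if the front moved measurably, but repeating it will be quicker and more reliable.

Use a freshly filled well, cut the lamp to about 5 to 10% with neutral density filters, and close the shutter between frames. Exposures of 50 to 100 ms every 30 to 60 s are plenty, with binning if the signal is weak. Run for 30 to 60 minutes, or longer for large dextrans, and focus on a spare well. First take the same number of frames in quick succession on a uniformly labelled gel, aiming for less than 5% loss. Buffer at pH 7.5 to 8, since FITC dims in acid.

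Subtract background, correct for uneven illumination, and fit the radial profiles to a diffusion model that includes the well's actual radius. Different time points should give the same D. Expect roughly 100 µm²/s for 10 kDa dextran and 30 to 40 µm²/s for 70 kDa, a little below the values in water.

Alternatively, put the bleaching to use with FRAP, which is better if the wells leak or fill unevenly. In a thin, uniformly loaded gel, close the field diaphragm, bleach a spot with a low-power objective, and follow recovery in dim light. For a sharp-edged disc, D is about 0.22 times the radius squared divided by the recovery half-time. Keep the bleach shorter than about a tenth of that half-time, enlarging the spot if necessary.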